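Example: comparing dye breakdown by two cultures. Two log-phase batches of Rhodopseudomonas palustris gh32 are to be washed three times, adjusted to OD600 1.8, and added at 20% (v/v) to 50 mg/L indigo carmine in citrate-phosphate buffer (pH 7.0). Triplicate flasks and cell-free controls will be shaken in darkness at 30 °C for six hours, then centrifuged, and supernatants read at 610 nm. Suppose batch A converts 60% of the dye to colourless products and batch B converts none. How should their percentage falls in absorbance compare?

Absorbance at 610 nm tracks the remaining indigo carmine when samples are read within the instrument's linear range, so batch A should show a fall of about 60% and batch B almost none.

Dye sticking to cells could upset this, because it would leave with the pellet and make even an inactive batch appear to break some down. Cell-free controls would not reveal that loss. However, the final OD600 is only about 0.36, roughly 0.1–0.2 g of dry cells per litre. Removing even a tenth of the dye would require them to bind a few percent of their own dry weight. Indigo carmine is a very soluble, doubly sulfonated anion, and bacterial surfaces are also negatively charged at pH 7, so binding on that scale is unlikely. Both batches also contribute the same amount of biomass.

The simple prediction holds. Relative to cell-free controls made up to the same volume, absorbance should fall by about 60% with batch A and by no more than a few percent with batch B.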